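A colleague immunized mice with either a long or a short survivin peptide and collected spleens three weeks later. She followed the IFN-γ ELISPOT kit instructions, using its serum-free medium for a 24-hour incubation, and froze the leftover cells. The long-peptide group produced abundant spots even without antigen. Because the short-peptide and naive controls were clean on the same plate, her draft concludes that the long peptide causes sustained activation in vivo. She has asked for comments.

Rerun each animal's cells side by side in kit medium and protein-free RPMI. The clean controls cannot clear the kit medium, because only the long peptide may have primed cells that react to something in it. This artifact is thinly documented, but it would produce exactly her pattern.

Supplement the RPMI only with 2 mM glutamine, 0.1 mM nonessential amino acids, and routine pyruvate and penicillin-streptomycin, which suffices for 24 hours. Keep each arm in its own medium from resuspension onward, including peptide dilutions. For all three groups, test 400,000 cells per well without peptide and with irrelevant or matching peptide at 20 µg/mL. The repeated kit arm controls for freezing.

Examine each mouse's background alongside its matching-minus-no-peptide response. Should background recur only in kit medium while recall survives in RPMI, she should report medium dependence and adopt RPMI for every group. Should both vanish, she needs viability and positive-control checks. Persistence in both media would strengthen her interpretation without proving it. Meanwhile, the draft should give the counts and omit "sustained activation."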